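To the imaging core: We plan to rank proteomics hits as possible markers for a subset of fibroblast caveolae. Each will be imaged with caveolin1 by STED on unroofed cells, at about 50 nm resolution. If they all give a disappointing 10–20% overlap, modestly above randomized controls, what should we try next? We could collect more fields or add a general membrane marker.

Reply: Your score takes in each target's immediate surroundings, and such scores gain whatever collects next door. Culturing whole lymph nodes overstates bacterial entry for this reason, since the capsule is included. Caveolae frequently have clathrin coats next door, so your top marker could be a clathrin protein.

More fields won't expose that, and neither will randomization or a membrane marker. Don't discard the hits, though, because real subset partners also score around 20%. Repeat with clathrin heavy chain as a third colour in each sample, and include a dynamin2 sample as a clathrin-associated reference. Score caveolae individually, and advance the hits that still exceed chance and dynamin2 at caveolae lying clear of clathrin.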